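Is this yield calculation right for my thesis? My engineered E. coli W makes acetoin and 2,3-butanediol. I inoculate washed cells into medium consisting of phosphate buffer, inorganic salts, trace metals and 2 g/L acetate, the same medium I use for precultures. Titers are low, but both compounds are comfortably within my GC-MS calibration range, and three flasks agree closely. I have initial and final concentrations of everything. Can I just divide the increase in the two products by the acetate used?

Yes, you can. That ratio misleads when the medium contains something like yeast extract, which can supply nearly all the product while acetate gets the credit. Your recipe has acetate as its only organic ingredient, and washing removes carryover, so there is no supplement background to subtract and no reason to reformulate. Add the increases in acetoin and butanediol, divide by the fall in acetate for each flask, and report the mean and standard deviation in g/g. Express the substrate as acetate, without the mass of any sodium or water of crystallization.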